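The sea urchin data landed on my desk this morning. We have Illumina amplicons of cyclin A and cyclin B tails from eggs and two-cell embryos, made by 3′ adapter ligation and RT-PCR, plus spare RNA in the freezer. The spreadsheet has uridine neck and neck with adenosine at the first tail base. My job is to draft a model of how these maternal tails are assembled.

It's tempting to draw U going on first, but this kind of library might overstate it severalfold. Another pipeline would only inherit whatever the preparation favored. So the frozen RNA goes for ribodepleted RNA-seq, bypassing the anchored PCR. I want a few dozen reads entering the tail for each cyclin at each stage. I'll tally U over total reads, position by position, and list both methods' counts together. A similar share in the same place earns consideration in the model. An occasional stray U doesn't, and then I flag our peak as possibly technical.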